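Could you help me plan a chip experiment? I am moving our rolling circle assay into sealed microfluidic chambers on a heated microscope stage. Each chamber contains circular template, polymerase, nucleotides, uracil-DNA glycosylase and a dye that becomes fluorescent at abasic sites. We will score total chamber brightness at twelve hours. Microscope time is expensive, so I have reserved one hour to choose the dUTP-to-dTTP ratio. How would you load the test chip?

Load chambers with dUTP making up 0, 0.5, 1, 2, 10 and 100% of an unchanging dUTP/dTTP total, and, above all, extend the test to twelve hours. Uracil-heavy reactions dominate for the first 100 minutes or so, but those below about 2% generally end brighter. Your booking would capture only the misleading early order.

To save money, keep the chip in an incubator between brief imaging visits. Choose by twelve-hour brightness minus the uracil-free chamber. Around 1% is likely, although that figure is tentative until your chip confirms it.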